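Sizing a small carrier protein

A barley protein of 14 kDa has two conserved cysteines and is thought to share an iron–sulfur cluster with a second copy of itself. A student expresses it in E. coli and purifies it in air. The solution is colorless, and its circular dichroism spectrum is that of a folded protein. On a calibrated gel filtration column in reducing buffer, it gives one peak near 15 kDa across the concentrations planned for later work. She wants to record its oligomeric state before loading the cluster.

She can read the size directly from the calibration. Plot the logarithm of each standard's mass against its partition coefficient, interpolate the sample, and divide by the subunit mass. Here 15 divided by 14 is about 1.1, which indicates a monomer.

Proteins of this kind need more care when they purify as colorless dimers. Zinc or another stray metal can join two subunits through the cysteines meant for the cluster, without giving any visible sign. Such a dimer cannot be called the apo state until it has been tested by strong chelation, a cysteine mutant and cluster add-back.

The barley protein, however, already elutes as a single subunit. A metal bridge would have roughly doubled its size, so there is no association for those tests to explain. She should report a monomer under the stated buffer conditions and concentrations, then proceed with anaerobic cluster loading. Her present chromatogram serves as the reference against which to recognize any colored dimer that forms.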